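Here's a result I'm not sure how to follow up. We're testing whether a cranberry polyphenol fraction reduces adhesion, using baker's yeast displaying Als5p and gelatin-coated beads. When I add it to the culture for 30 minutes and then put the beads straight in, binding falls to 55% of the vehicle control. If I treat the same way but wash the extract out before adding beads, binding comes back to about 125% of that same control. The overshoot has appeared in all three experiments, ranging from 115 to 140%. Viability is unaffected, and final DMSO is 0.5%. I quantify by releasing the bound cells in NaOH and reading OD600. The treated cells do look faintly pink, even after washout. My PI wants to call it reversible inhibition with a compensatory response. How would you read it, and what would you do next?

I'd suspect the wash, since you're comparing washed cells with an unwashed control. Force clusters Als5p into stickier patches, and even one spin with gentle resuspension can raise initial binding enough to explain your overshoot. The size may differ in your hands, so run vehicle and extract, each unwashed and identically washed, in the same medium. If washed vehicle matches washed treated cells, there's no compensation to explain. If it's higher, some inhibition persists.

Pigment could also contribute, since retained polyphenols darken in NaOH and can absorb at 600 nm, inflating readings and hiding inhibition. Treat and wash cells without beads, match them to vehicle cells by haemocytometer count, and read both in NaOH with your usual timing. Then spin them down and read the supernatants. A roughly 25% excess in the treated suspension would account for the overshoot. Include beads with extract but no cells, since gelatin binds polyphenols avidly. For the next binding assay, count the released cells directly.

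If the overshoot survives matched washing and counting, look at the beads under the microscope. Retained polyphenols can bridge cells into clumps or stick them to gelatin, and treated empty vector cells will show whether that needs Als5p. I'd only pursue compensation after that, by measuring surface Als5p and checking whether the overshoot disappears in heat-killed cells, which retain Als5p binding.

Also try pretreating only the beads, washing them and adding untreated cells. Reduced binding would suggest the extract masks gelatin, which could explain why washing the cells restores adhesion. For now, I'd tell your PI that binding is reduced while extract is present.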